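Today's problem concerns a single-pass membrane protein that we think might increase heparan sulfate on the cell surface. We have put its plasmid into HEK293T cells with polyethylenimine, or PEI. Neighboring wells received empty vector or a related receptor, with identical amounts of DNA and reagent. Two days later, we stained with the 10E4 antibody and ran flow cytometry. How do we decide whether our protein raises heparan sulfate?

Most of you would check whether the test well is brighter than both controls. But PEI binds heparan sulfate proteoglycans and drives them into the cell, so your controls may be depleted. A protein that merely slows that loss will beat both, however carefully you match doses.

So repeat all three transfections with Lipofectamine as your main comparison, alongside PEI and untreated cells. Harvest together without trypsin. Look first at empty vector against untreated cells. If the lipid also lowers staining, try electroporation. Check that both reagents give similar surface expression, using a probe that doesn't bind heparan sulfate.

Now, for each reagent, divide the test's background-subtracted median by the empty vector's. Call that R. Calculate log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

A rise with both reagents, above untreated cells, supports a higher resting level. A rise only with PEI, back toward untreated cells, suggests protection. Evidence for such protection is limited to one protein in one cell line, so let these wells tell you about yours.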